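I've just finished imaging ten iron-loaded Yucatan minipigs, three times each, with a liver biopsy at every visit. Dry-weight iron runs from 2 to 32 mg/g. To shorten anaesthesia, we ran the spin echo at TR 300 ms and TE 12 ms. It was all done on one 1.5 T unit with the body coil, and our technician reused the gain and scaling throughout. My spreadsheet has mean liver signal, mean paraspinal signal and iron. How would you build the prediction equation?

What stands out is your 300 ms TR combined with settings that never changed. You have little scaling variation for a liver/muscle ratio to correct, yet the ratio would carry all the scatter in your muscle column. Muscle may be especially unreliable at short TR because its long T1 leaves a weak signal, though that explanation is untested.

Build the equation from the liver column, S, as it stands. Take logs of iron only, fit ln(iron) = a + b × S, and exponentiate to predict. Handle the three visits with a mixed model that includes a random pig effect and variance that changes with S.

I trust the direction of this advice more than the size of the gain, as the evidence is slim. Run the ratio through the same model, omit each pig in turn, and plot percentage departures from biopsy. Unless the ratio tightens that plot, drop it, however good its rank correlation. Your equation holds only for this setup, so add a phantom to future sessions.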